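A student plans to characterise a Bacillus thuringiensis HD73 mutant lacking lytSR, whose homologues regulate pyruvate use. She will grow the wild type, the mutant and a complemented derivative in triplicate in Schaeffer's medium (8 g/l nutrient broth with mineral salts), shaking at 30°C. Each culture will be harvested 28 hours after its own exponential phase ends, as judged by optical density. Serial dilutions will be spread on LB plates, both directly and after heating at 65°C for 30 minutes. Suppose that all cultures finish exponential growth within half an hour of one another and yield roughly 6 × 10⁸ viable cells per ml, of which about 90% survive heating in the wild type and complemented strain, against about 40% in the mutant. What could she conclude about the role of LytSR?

She could conclude that LytSR is needed for efficient formation of heat-resistant spores under these conditions, although it is not essential for sporulation.

The wild type and complemented strain give about 5.4 × 10⁸ spores per ml, against 2.4 × 10⁸ for the mutant, a reduction of a little over twofold. Restoration by complementation ties the defect to loss of lytSR, as opposed to a secondary mutation or an effect on neighbouring genes.

Given the link to pyruvate use, might the mutant simply grow badly in Schaeffer's medium? For that to explain the result, it would have to reach stationary phase much later or produce substantially fewer cells. Instead, all strains finish exponential growth within half an hour of one another, which is trivial beside the 28 hours each is then allowed, and they give the same viable count. Spores are also expressed as a fraction of each culture's own viable cells. Poor growth therefore does not account for the difference, and the drop from 90% to 40% reflects a real sporulation defect.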